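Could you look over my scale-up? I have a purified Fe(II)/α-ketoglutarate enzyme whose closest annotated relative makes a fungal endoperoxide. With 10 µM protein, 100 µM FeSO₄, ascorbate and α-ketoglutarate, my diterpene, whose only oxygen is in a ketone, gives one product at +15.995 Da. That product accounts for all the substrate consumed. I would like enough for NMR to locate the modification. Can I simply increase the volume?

A gain of 15.995 Da arises when the enzyme puts one atom of O₂ into the substrate while the other goes into succinate. Supplemental iron becomes a concern when the product is an endoperoxide, because free Fe(II) can break the O–O bond and leave an isomer of equal mass. Such enzymes are best assayed first without added iron. Forming an endoperoxide adds two oxygen atoms, however, and your entire conversion is explained by one. Keep your iron and scale up as usual.

1. Hold all concentrations constant and use shallow liquid in shaken flasks, so that oxygen does not become limiting.
2. Run small controls lacking enzyme or α-ketoglutarate.
3. Follow conversion by LC-MS and extract with ethyl acetate when it levels off.
4. Purify the product and confirm that its retention time matches the analytical peak.
5. Record proton, carbon, COSY, HSQC and HMBC spectra to locate the oxygen and distinguish an alcohol from an epoxide.

Assign the function from that structure, since close relatives in this family often catalyze different reactions.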